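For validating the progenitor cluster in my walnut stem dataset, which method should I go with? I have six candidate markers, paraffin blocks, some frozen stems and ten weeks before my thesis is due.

I would use chromogenic RNA in situ hybridization on the paraffin blocks, with DIG-labeled probes. It shows where the cells sit and needs no transformation, which would take too long in walnut. This assumes your blocks were fixed promptly in FAA or paraformaldehyde.

1. In week one, rank the markers by specificity and abundance, and take the best three forward. Order reagents and primers, including a positive control such as histone H4. Poplar rays can express WOX4, PXY and PIN1 and pass for progenitors, especially in debarked samples. Walnut may differ, so check your cluster for photosynthesis genes, which suggest rays.
2. In weeks two and three, make antisense and sense probes of about 300 to 600 bases, avoiding regions shared with paralogs. Adding a T7 promoter by PCR saves cloning. Cut 8 to 10 micrometer sections and dry them overnight on charged slides at 42°C, since woody sections lift easily.
3. In week four, pilot the control and your strongest marker. Try proteinase K at 1, 5 and 10 micrograms per milliliter for 20 to 30 minutes at 37°C, then hybridize overnight at 50 to 55°C. Develop with NBT/BCIP, and include a slide without probe because walnut phenolics can resemble signal.
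4. In weeks five to seven, run the markers on three independent stems, staining neighboring sections with toluidine blue for anatomy. Include tangential sections through young xylem, since signal near the cambium could be rays. If it follows them, relabel the cluster as putative ray parenchyma, an endpoint.
5. Keep the last three weeks for one repeat, figures and writing.

If the positive control still fails by week five, switch to the frozen stems. Cut serial tangential cryosections of 20 to 30 micrometers from phloem into xylem, extract RNA with CTAB and PVP, and run RT-qPCR for all six markers alongside phloem and xylem controls. This shows enrichment by zone, so it is coarser and cannot exclude rays, but is defensible.

RNAscope is better for weak transcripts if you can afford it and get probes within a month. HCR is better for showing coexpression, but autofluorescence makes it risky unless a nearby lab has it working.

Two markers in the expected zone, with rays excluded, would be good thesis evidence. Call the cells putative progenitors, since location alone does not prove lineage.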